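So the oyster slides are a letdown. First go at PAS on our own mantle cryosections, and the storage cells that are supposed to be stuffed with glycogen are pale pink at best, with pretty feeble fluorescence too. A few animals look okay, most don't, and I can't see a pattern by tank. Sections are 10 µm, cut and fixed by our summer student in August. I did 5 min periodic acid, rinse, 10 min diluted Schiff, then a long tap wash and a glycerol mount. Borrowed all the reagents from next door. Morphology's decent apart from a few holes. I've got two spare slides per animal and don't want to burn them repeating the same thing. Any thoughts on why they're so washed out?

My best bet is that the glycogen leached out before staining. It escapes readily from cryosections in aqueous fixative or buffer, and variable handling would explain the scatter between animals. Ask the student about fixative, rinses and storage, and whether the good animals share a processing date.

The other candidates are these:

- The staining may be too weak, given diluted Schiff and borrowed reagents. Use fresh 0.5 to 1% periodic acid for 10 minutes and undiluted Schiff for 15. Good Schiff rapidly turns a little formalin red-purple.
- The oysters may really be depleted, as is common around summer spawning. Check whether the pale animals were ripe or spent.
- Slow freezing or thawing could explain both holes and glycogen loss, so see whether the two coincide.

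Before using any spares, stain known glycogen-rich liver sections with both protocols, including an amylase control. If your original protocol works well there, suspect your sections. Then try one spare each from a good and a poor animal with the stronger protocol, dehydrating and mounting in resin, since color can fade in glycerol.

If the poor one stays pale, recut any remaining blocks and fix straight in cold alcoholic formalin, with no aqueous rinse first. Restaining won't restore lost glycogen, but an enzymatic assay on leftover frozen mantle will show whether it was there.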